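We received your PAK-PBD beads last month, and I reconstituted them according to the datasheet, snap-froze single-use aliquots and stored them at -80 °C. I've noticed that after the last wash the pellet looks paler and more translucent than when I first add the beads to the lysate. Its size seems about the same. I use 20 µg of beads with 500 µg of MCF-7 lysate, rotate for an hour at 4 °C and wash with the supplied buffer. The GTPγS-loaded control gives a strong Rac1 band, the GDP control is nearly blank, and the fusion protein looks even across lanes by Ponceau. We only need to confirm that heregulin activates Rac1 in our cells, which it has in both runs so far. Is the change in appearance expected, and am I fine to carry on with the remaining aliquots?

Yes, you're fine to carry on with the remaining aliquots. Agarose beads commonly look paler and more translucent once the lysate and storage ingredients have been washed away.

Your controls are the best evidence that all is well. The strong GTPγS band and nearly blank GDP lane show that the beads are selectively binding active Rac1, while the steady pellet size and even Ponceau staining argue against bead loss. Keep the protocol as it is, and aspirate carefully, since a translucent pellet is easy to miss. A third independent run, with active Rac1 normalised to total Rac1, would round off your heregulin result.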